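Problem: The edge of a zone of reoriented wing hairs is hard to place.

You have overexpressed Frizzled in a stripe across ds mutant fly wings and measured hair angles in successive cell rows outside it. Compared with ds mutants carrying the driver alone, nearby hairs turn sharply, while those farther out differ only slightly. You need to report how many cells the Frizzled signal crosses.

**Likely cause:** The faint outer changes have been judged only against wings without the transgene. That comparison includes everything overexpression does, including any effects on growth or cell packing. Distant hairs might therefore turn without receiving a polarity signal.

**Remedy:** Find out what the stripe does when Frizzled has no partner in neighbouring cells.

1. Use the same driver and insertion in ds mutants that also lack Van Gogh (Vang).
2. Raise driver-only double mutants too. Losing Vang changes hair patterns by itself, so these wings need their own reference.
3. Score matching regions blind, treating each fly as one replicate.
4. At each distance, calculate the transgene's shift in ds wings minus its shift in ds Vang wings, with a confidence interval.
5. Place the edge at the last row with an excess shift in the expected direction, provided all nearer rows respond.

**Check:** Hairs bordering the stripe should show no clear repolarisation in the double mutant. The subtraction assumes similar side effects in both backgrounds, so compare stripe width and wing shape. Ranges from larval skin cannot be assumed to apply here.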